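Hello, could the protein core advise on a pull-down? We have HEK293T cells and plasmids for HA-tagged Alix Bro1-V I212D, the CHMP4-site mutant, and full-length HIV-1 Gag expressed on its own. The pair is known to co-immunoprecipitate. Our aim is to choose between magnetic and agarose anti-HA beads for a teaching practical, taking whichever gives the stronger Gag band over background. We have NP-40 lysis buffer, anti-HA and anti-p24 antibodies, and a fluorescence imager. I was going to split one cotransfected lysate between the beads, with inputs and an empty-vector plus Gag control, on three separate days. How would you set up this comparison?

Splitting one lysate gives both beads the same transfection, and three separate days will show whether a preference survives changes in expression. The I212D substitution disrupts CHMP4 binding, while Gag binds through the V domain and a different part of Bro1. Since this pair is known to co-immunoprecipitate, the constructs raise no concern.

Is a microlitre of one slurry equivalent to a microlitre of the other? Probably not, because the products can differ in capacity, antibody clone and ease of washing. That would confound a study of bead materials, but you are choosing a product for a class. Those differences are part of what you are buying, so each can be used at its recommended amount without matching capacities.

Is background the same on both? Gag multimerises and can stick to surfaces or sediment, so spun agarose and magnetically collected beads may carry down different amounts. Your empty-vector plus Gag control measures this, provided that it too is split between the beads.

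What else could contribute to the band? Without the viral protease, anti-p24 will detect the precursor at about 55 kDa, close to antibody heavy chain at about 50 kDa. The two products may shed different amounts of heavy chain during elution, and a secondary antibody that recognises it could obscure Gag unequally. The control lanes would reveal this risk, but avoiding it only takes a suitable choice of secondary.

I would run your design, dividing both the cotransfected and control lysates equally between the beads, with the same binding time and NP-40 washes. Detect anti-p24 with a secondary that will not recognise the bead antibodies' heavy chains, such as a light-chain-specific one. Load equal fractions of each eluate beside the inputs on one blot per day, and compare each bead's Gag signal with its own control, using HA to confirm capture. Take the bead with the consistently greater signal above background. If the ranking changes between days, take whichever the students will find easier to handle.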